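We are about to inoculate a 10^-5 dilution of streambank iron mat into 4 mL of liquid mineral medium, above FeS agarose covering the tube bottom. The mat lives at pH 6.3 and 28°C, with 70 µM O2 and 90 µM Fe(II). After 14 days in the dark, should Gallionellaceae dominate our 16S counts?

Gravity gets a say in this design. Without a gel to hold them, mineral-forming cells tend to accumulate on the lowest surface, whether or not they can respire there. Your lowest surface is all FeS and practically devoid of oxygen. Probably for that reason, such tubes can leave Gallionellaceae as a minority of bacterial copies, which you might wrongly blame on the mat.

For a better chance of dominance, give the sinking oxides an FeS-free shelf. Cast a plain 0.5% agarose base, then set about 0.6 mL of FeS agarose over just one side, holding the tube at 45°. Keep your liquid volume, but match its major ions to the bank's water, and begin with air above it. Verify in sterile tubes that the shelf stays near your 70 µM O2 and 90 µM Fe(II), and harvest your cultures from that spot.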